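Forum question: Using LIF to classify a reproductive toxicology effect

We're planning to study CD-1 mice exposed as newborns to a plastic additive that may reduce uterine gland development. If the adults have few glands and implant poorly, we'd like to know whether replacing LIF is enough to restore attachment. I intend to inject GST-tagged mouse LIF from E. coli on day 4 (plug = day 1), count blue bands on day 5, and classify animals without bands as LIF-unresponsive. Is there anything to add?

Best answer: The usual day 4 injection with a day 5 readout cannot distinguish a uterus that never responds from one that is not ready yet. It does rescue some gland-defective mice. However, a gland-deficient uterus can also approach receptivity a day late, failing with day 4 LIF and attaching with day 5 LIF. That is known from a genetic knockout and has not been established for exposures like yours, so test the timing before you classify anything.

1. Divide plugged, exposed females among day 4 LIF, day 5 LIF and vehicle, spreading littermates across groups. Keep unexposed females as your normal reference.
2. Inject 50 µg LIF intraperitoneally at 09:00 on the assigned day. That amount applies to a GST-tagged E. coli preparation such as yours.
3. On day 6, give every female 100 µL of 1% Chicago Blue in saline intravenously and count sites. This gives the later group time to attach.
4. Flush horns that have no sites. A horn without embryos tells you nothing about the response to LIF.
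5. If the exposed vehicle group attaches well, conclude that added LIF is unnecessary for attachment. Otherwise, use day 4 if it works, or day 5 if it outperforms both alternatives.
6. If both days fail despite blastocysts being present, confirm the activity of your LIF. Then consider induced diapause, in which you remove the ovaries on day 4, give daily progesterone from day 5, and activate with estradiol and LIF on day 9.

If you get sites, assess decidualization separately through Bmp2, Wnt4 and vessel entry into the primary decidual zone. Normal counts can conceal abnormal decidua. Match time since attachment, so that females attaching a day late are collected on day 7 and controls on day 6.

Put both injection days and vehicle into the protocol now, and base your classification on all three groups.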